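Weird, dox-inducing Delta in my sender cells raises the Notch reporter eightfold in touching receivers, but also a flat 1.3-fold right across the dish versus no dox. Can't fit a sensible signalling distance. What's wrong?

The flat 1.3-fold is probably a baseline shift. Delta signals by contact, and anything spreading locally should fade with distance. In order of likelihood, I'd check these:

1. Dox itself raises the reading, through fluorescence or effects on the cells. Treat receivers alone with and without dox. If they rise, use dox-treated receivers with parental senders as your baseline, and titrate down, trying 10 to 1,000 ng/ml.
2. The measurement adds background, especially if dox also induces a bright sender marker. Check cell-free areas and senders alone in the reporter channel, then correct for background and bleed-through.
3. Something in the medium, such as Delta-bearing vesicles, weakly affects every cell. Transfer medium from induced senders to receivers, comparing it with uninduced medium given matching dox. If it is active, use fewer senders or change the medium more often.

You can run all three on one plate. If the rise remains unexplained, repeat the coculture with Notch blocked by 10 micromolar DAPT, with and without dox, since blocking can shift the baseline. Provided the contact response disappears, any remaining rise is probably independent of Notch, so count only induction exceeding it.

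Then fit a decay plus a constant, or simply plot the response by cell row. If only the first row exceeds the plateau, report the range as one cell, as there is no decay length to fit. Scattered bright cells further out may have touched a sender earlier, which a shorter induction or time-lapse will reveal.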